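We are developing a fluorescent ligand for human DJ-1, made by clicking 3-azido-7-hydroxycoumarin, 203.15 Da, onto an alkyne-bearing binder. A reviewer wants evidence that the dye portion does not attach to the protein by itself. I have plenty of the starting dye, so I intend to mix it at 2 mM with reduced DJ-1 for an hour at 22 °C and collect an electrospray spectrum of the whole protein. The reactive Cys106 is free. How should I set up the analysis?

Change the control first. Your starting dye carries an azide that the finished triazole lacks, so it could label DJ-1 for a reason irrelevant to your ligand. Answer the reviewer with an azide-free analogue, such as the corresponding aminocoumarin.

If you also run the azide, do not count on the absence of copper to keep it inert. An hour at room temperature can be enough for a reactive thiol to attack a millimolar heteroaryl azide and release nitrogen. Annotate that spectrum for remaining reduced protein, a sulfenamide at +175.14 Da (203.15 minus 28.01), and a species lacking sulfur at −32.06 Da. Deconvolute on both sides of the parent, and keep that last assignment separate from dehydroalanine at −34.08 Da.

Confirm thiol dependence with vehicle-treated and thiol-blocked DJ-1. If the lighter species appears, reacquire with gentler source settings. A drop in that peak with a rise in the adduct suggests fragmentation, meaning the adduct alone understates labeling.

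These expectations rest on a single other protein and dye, so treat the amounts as unknown until measured.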